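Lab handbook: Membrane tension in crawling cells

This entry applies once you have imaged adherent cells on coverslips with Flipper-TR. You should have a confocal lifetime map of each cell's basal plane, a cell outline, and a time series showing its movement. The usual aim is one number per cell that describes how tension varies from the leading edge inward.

Each pixel collects light from all membrane within the optical section. At the outline, this includes free membrane, which reads about 0.25 ns above glass-adhered membrane. That probably creates the high-lifetime rim, 1–2 µm wide, found even in actin-arrested cells. Edge-minus-center values confuse it with the protrusion gradient, which totals only about 0.2 ns.

1. Assign front and rear from edge movement, because cell shape does not reliably indicate direction.
2. Average each sector in 0.5 µm bins of distance from the nearest edge, so that the short rim and long decline become distinguishable.
3. Find where the pooled rear profile levels off, and exclude that width at both ends, initially 2–3 µm. This matters most, since the front shares the rim.
4. Fit τ(d) = a − G·d from there to 10–12 µm, or less if pooled profiles plateau. Use one window throughout to keep conditions comparable.
5. Report G, because absolute lifetimes vary between cell types. Persistent migration gives roughly 0.01–0.02 ns/µm.
6. Confirm a near-zero rear slope and a stable G after excluding another micrometer, because these windows have not been benchmarked.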